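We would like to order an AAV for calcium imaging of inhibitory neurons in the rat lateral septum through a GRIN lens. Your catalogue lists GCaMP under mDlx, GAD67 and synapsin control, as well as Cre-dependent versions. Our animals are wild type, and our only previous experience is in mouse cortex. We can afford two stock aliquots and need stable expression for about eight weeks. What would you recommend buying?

We recommend the synapsin GCaMP. Lateral septum neurons are overwhelmingly GABAergic, so a well-placed injection provides most of the specificity you need, and synapsin drives dependable expression in rats. Choose AAV9 or AAV1 with jGCaMP8m or jGCaMP7f, according to stock. GCaMP6s is also fine if your analysis is built around it and speed matters little.

Buy one aliquot now, test it, and spend the remaining money on the same lot if it works. If you must show that you targeted inhibitory cells genetically, make the second aliquot mDlx and validate it against Gad1 or Vgat in situ, since it is best characterised in cortex and hippocampus and may be dimmer. Short GAD67 promoters have less reliable specificity, and the Cre-dependent versions would need a second virus in wild-type rats.

For the pilot, inject about 500 nl at 100 nl per minute and leave the needle in place for ten minutes. Compare roughly 2 × 10¹² and 5 × 10¹² vg/ml in two rats each, examining one at four weeks and the other at eight. Choose the lowest dose that gives bright cytoplasm with dark nuclei, because filled nuclei indicate overexpression. Imaging usually starts four to six weeks after surgery, so if you need eight weeks of recordings, extend the later check to about thirteen weeks. Divide the stock into single-use portions at first thaw, and dilute on the day.

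The main difference from mouse cortex is the surgery. The lateral ventricle lies immediately alongside, so a small miss loses the virus or leaves the lens over moving tissue. Confirm your coordinates with dye in rats of the same strain and weight, lower the lens slowly to about 200 µm above the injection, and anchor it with skull screws. Check that it is long enough to reach a target roughly 5 to 6 mm deep and still clear the headcap, as the 4 mm lenses often used in mice will fall short.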